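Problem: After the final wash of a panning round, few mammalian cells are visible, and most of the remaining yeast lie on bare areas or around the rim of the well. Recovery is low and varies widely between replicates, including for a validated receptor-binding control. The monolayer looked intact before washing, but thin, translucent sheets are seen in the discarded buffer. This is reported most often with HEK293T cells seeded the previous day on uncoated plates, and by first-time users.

The monolayer is peeling off during washing and taking the bound yeast with it. The translucent sheets are the cells, and the remaining yeast are mostly background on plastic or trapped at the rim. HEK293T cells attach weakly, especially after one night on an uncoated surface.

Coat wells with 0.1 mg/mL poly-D-lysine for an hour at room temperature, rinse three times with sterile water, and seed to reach 80 to 90% confluence after about 48 hours. Avoid overgrowth, since dense layers lift as a sheet.

Washing technique is the next most likely contributor. Tilt the plate, add buffer slowly down the wall, and remove it by hand pipette from the same spot. Rock gently, avoid vacuum aspiration, and refill each well immediately. Check the buffer too. Use PBS with about 1 mM calcium, 0.5 mM magnesium and 0.1% BSA, since EDTA or a lack of divalent cations loosens cells. Long cold incubations can also weaken attachment.

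Before risking the library, compare coated and uncoated wells using the validated binder and a nonbinding control in triplicate. Photograph the same marked field after each wash. A bare patch where buffer lands indicates pipetting damage, while widespread rounding suggests the buffer or cold. Aim for at least 90% cell retention, consistent recovery and clear separation between controls. Include a coated, BSA-blocked well without cells, because polylysine can bind yeast.

If cells still lift, try fibronectin coating or pan in suspension, capturing biotinylated cells and their attached yeast on streptavidin magnetic beads. Repeat the affected round from its saved input, since the best binders may have left with the discarded cells.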